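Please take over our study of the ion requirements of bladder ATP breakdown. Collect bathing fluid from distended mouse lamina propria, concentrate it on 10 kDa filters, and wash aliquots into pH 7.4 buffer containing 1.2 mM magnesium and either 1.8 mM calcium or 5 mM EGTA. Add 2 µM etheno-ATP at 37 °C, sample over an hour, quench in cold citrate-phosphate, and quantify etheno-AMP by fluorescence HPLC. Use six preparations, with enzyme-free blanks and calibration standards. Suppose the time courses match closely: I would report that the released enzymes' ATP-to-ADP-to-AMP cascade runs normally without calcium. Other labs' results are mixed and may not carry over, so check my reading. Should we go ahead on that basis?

We first need to know whether the buffers create the intended contrast. After washing, 5 mM EGTA vastly exceeds leftover calcium and should leave nanomolar free levels or less. It binds magnesium weakly, so roughly 0.7 to 1 mM stays free, hundreds of times the substrate concentration. Magnesium starvation is therefore unlikely. EGTA could strip zinc from some nucleotidases, but that would mainly complicate a loss of activity. The enzymes are large enough for the filters to retain, and the blanks cover spontaneous hydrolysis.

Next we compare the rates that shape the AMP curve. At 2 µM, we are probably below the enzymes' Michaelis constants, so each step is roughly first order and the slower one dominates AMP appearance. For illustration, suppose ATP becomes ADP in about two minutes, while ADP becomes AMP in thirty. Slowing the first step threefold moves the total only from about 32 to 36 minutes. A large calcium effect could thus hide within closely matching curves. Similarly, if the concentrate exhausts the substrate before the first few samples, we are only comparing plateaus.

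AMP also has other routes in and out. Pyrophosphatases of the ENPP family make it directly from ATP, bypassing ADP, while 5′-nucleotidase converts it to adenosine. A crude concentrate may contain both. Matching AMP levels therefore establish neither the route nor the speed of each step, and would support only similar net AMP accumulation with magnesium present.

I am fairly confident that the proposed reading risks overstating the result, even though it could prove true. We should go ahead with two changes. First, we quantify etheno-ATP, etheno-ADP and etheno-adenosine alongside etheno-AMP in the same runs, checking that their sum holds steady. Second, we sample early enough that most ATP remains. We report that the cascade runs normally without calcium only if ATP loss and the rise and fall of ADP also match.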